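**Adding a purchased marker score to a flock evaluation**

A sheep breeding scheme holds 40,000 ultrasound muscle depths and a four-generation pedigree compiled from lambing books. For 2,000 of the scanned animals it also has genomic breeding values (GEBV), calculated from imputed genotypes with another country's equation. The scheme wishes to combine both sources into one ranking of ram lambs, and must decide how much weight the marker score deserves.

Such data pass through many hands. Shepherds assign parents, technicians label tissue, and software infers untyped markers. Each mistake creates variation that does not follow the recorded pedigree, so a score that is fully heritable in principle may appear only half heritable.

The score's weight depends on variance components that must allow for this noise. Exclude training animals' records and fit a bivariate pedigree model by REML, with mean + animal + residual for GEBV and fixed effects + animal + residual for depth. Estimate an unstructured genetic matrix, both residual variances and, since genotyped animals were scanned, the residual covariance. Start from univariate estimates, giving the GEBV residual at least 5% of its variance.

The score's accuracy is the genetic covariance divided by the product of the genetic standard deviations. Report it with GEBV heritability and standard errors, and carry both covariance matrices into the two-trait evaluation.

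Setting the residual to zero would pass each lamb's errors to its relatives as inherited merit. The resulting bias is predicted rather than well measured, so compare rankings under both models.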